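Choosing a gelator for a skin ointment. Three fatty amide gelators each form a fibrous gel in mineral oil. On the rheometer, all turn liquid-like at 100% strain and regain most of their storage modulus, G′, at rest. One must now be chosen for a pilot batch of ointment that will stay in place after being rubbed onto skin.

**Check first:** Measure recovery after about 700% strain before choosing. Rubbing imposes strains far above 100%. A gel can flow, with G″ above G′, while much of its network probably survives. It may heal almost fully from that state yet barely recover from harsher shear.

**Action:** Work at 1 Hz, with a probe strain linear for all three gels, typically 0.01–0.1%.

1. Record each fresh gel's stable baseline, G′₀.
2. Apply 100% strain for 3 minutes, then probe for 30. Repeat in 100% increments to 700%.
3. Calculate recovery as 100 × recovered G′/G′₀, always using the original baseline.
4. To separate amplitude from accumulated damage, test fresh samples at 100%, 700% and wherever recovery fell to half. Run three cycles of 10 minutes' breaking and 50 minutes' probing.

**Decision:** Favour the gelator that recovers best from severe strain under matched conditions. Report mild recovery alongside, with strains and durations.

**Cautions:** Slip or ejection can mimic damage, so inspect the edge and confirm low values with roughened plates. The 700% limit rests on little evidence and is only a starting point.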